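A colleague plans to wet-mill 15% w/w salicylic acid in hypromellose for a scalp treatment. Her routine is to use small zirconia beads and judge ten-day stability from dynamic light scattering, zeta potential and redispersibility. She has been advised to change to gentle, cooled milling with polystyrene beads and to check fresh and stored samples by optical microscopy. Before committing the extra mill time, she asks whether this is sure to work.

Her original routine could approve a batch containing large crystals, since light scattering mainly reflects the nanoparticles. This is established for concentrated azelaic acid in hypromellose and chitosan, where micron-sized needles grow despite acceptable readings, especially in batches below about 400 nm or after warm storage.

Yes, microscopy will reveal micron-sized needles in the samples she examines. The milling change carries no such assurance for salicylic acid. With azelaic acid, it prevents needles for ten days at room temperature, at the price of coarser particles, and some batches still fail at 40 °C.

She should start with 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm, cooling continuously. She should then view thin films of redispersed, undiluted suspension on sealed slides at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Unmilled material and day-zero photographs will identify leftover crystals. She should reject anything with needles longer than 2 µm, rank the rest by size drift and redispersibility, and keep examining those during longer storage.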